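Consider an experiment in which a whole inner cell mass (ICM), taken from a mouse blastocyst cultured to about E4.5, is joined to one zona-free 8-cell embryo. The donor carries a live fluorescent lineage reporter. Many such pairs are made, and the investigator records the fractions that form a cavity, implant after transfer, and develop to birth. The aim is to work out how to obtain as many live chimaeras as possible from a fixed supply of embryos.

Birth requires functional trophectoderm. A late ICM makes none, so the host must cover it. The ICM presents either epiblast or polarised primitive endoderm (PE) to the host. Contacted PE gets enclosed, while outward PE remains on the surface, probably because trophectoderm cannot spread across another polarised epithelium. That mechanism is unproven.

Let p be the fraction of pairs with PE touching the host, and let s and f be the birth rates for PE contact and epiblast contact. Then:

Birth rate = p × s + (1 − p) × f.

Since f is near zero, yield is roughly p × s. Both arrangements cavitate and implant, so neither measurement reveals p. If chance gives p near one half, about half the attainable pups are lost.

Therefore, drive p towards one. Using a PE reporter such as Pdgfra-H2B-GFP, aim the fluorescent face at the blastomeres before joining the pair in M2 with 300 µg/ml phytohaemagglutinin. Rinse, recheck in KSOM under oil, and transfer after about 24 hours. As evidence is limited, confirm full enclosure by staining a 48-hour sample for CDX2.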